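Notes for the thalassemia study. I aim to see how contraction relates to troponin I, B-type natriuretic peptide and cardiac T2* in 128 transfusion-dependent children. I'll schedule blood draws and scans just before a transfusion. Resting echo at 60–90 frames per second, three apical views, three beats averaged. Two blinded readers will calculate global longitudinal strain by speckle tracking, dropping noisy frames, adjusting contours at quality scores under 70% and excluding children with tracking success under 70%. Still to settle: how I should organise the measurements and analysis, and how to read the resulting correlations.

Image quality is worth considering first, because poor tracking can distort strain. To create a false correlation, though, it would have to vary with iron or the blood markers across a fair share of the cohort. Children usually have good acoustic windows, your frame rate is suitable, and you have blinded readers and explicit quality rules. The remaining error is more likely to weaken correlations slightly than to invent them. Record exclusions and compare their T2* with that of the included children.

Loading also matters, since anaemia affects both strain and BNP. Measuring just before transfusion removes much of the variation across the cycle, and adjusting for that day's haemoglobin should handle most of the rest.

Your design is sound, so I would keep it. Draw blood and do the echo at the same visit, with MRI in the same pre-transfusion window. Keep one row per child, containing the readers' mean strain, tracking quality, markers, T2*, age, sex, haemoglobin, heart rate and blood pressure. Use Spearman correlations for the three main comparisons, treating undetectable troponin values as tied, then regress strain on each log-transformed marker with age, sex and haemoglobin. If troponin is often undetectable, model it as detected or not.

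Report strain as an absolute magnitude, so that larger means better contraction. You would then expect a positive correlation with T2*, which shortens as iron rises, and negative correlations with BNP and troponin. Signed strain reverses all three. Read them as concurrent associations, remembering that the T2* correlation may be modest if most children are above 20 ms.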